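If the part that you sample changes between measurements, you can report a change that the whole never underwent.

Consider blood separated along a glass-fiber strip. The plasma zone looks uniform, yet for unknown reasons it yields much more protein just beside the red cells. Cut one strip there and another farther along, and identical blood gives different answers.

Likewise, ships towing plankton recorders can sample ocean water that shows no warming over decades, although the surrounding region warms. Their routes probably drift toward colder places. In both cases, a difference of position passes for a difference in the quantity measured.

Exercise.

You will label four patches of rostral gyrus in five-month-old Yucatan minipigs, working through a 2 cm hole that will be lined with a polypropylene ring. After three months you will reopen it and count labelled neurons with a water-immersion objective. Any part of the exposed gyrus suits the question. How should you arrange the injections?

Solution. The hole selects cortex as the cut selects plasma and the route selects water. It is made in a skull that is still growing, over a brain that changes little in size, so it need not select the same cortex twice. Patches that pass out of view would lower the count and suggest failed labelling. You can choose where to cut a strip, but here you must anticipate where the opening will end up.

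Neither analogy gives that direction. In young Yucatans, remodeling covers the lateral side within 1–3.5 months and leaves the medial side exposed. Put all four patches in the medial half, separated along the front-to-back axis, with clearance for the objective, the sagittal sinus and its veins. Don't rely on the centre, since no safe margin is established. Draw a vessel map, and trace any absent patch with it, extending the hole laterally before you call that injection a failure.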